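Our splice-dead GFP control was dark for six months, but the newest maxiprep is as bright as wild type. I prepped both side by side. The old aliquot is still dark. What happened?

Most likely the new prep contains wild-type plasmid, through a swap or carryover while you handled the two together. Full wild-type brightness favors a swapped tube or wrong inoculum, although a mixture can look just as bright when the transfection is saturating. The dark old aliquot argues against a change in the cells, and reversion is very unlikely.

Send both new preps and the old aliquot for sequencing across the splice site. If the two new preps have traded genotypes, the labels were swapped. If both read as clean wild type, you probably grew or loaded the same culture twice. A double peak at the mutation means a mixture. Look at the Sanger trace or raw whole-plasmid reads, because a consensus can hide a minority species. If the mutation looks clean, check the full plasmid and read lengths for another GFP construct or a rearrangement.

While you wait, transfect a tenfold dilution series of both new preps, keeping total DNA constant with empty vector. Pure wild type will track the positive control all the way down, whereas a mixture will fall off sooner. If the mutation changes a restriction site, a digest could answer this today.

To recover, retransform the old dark aliquot, pick a single colony, and prep it on its own with fresh buffers and a new column. Confirm that it has the right sequence and is dark, then make a new glycerol stock. If the bad prep came from your existing stock, streak that out and check several colonies before trusting it again.

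Set aside some of the old aliquot now as your reference, and repeat any experiment that used the new prep to define background.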